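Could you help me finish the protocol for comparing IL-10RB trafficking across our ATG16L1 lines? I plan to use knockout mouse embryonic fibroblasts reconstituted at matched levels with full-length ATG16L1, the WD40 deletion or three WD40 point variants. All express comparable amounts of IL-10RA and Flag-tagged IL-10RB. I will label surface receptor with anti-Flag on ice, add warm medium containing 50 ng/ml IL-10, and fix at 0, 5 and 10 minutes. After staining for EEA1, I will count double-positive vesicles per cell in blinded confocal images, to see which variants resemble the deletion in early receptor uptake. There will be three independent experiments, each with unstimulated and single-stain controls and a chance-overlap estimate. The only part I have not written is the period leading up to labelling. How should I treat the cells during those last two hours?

The customary move before adding a cytokine is to withdraw serum, so it is worth asking what that would buy you. Starvation lowers background signalling, which helps when you are blotting for a phosphorylated protein. You are counting vesicles containing receptor that was at the surface when you labelled it. Serum should supply little active IL-10 next to your 50 ng/ml, and your unstimulated controls will show how much uptake happens without added ligand.

Meanwhile, starvation could move the very protein you are comparing. Removing serum, and especially amino acids, promotes autophagy and recruits ATG16L1 to forming autophagosomes. That job depends mainly on regions outside the WD40 domain, so your deletion and point variants should be drawn into it along with the full-length protein. Less ATG16L1 might then be available to act with the receptor at the plasma membrane or endosomes. If that blunts uptake in the full-length line, it will look more like the deletion, and you lose the range needed to place the point variants. Matched expression would not protect you, because it tells you how much protein there is and nothing about where it is working.

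The receptor could shift as well. Two hours of starvation can alter recycling and lysosomal delivery, changing the surface pool before the antibody ever arrives. I cannot tell you how large either effect would be in these fibroblasts, but you have little to gain by risking them.

You also have no need for cycloheximide, since receptor made after labelling carries no antibody. Lysosomal inhibitors offer little over a ten-minute chase, when most internalized label should still be in early compartments, and they would disturb the endosomes you are counting.

So keep the cells attached, at 37 °C, in their usual complete medium with serum for those two hours, with no starvation or drugs. I am fairly confident that this gives the most interpretable comparison. Feed all the lines together the evening before, so that none has exhausted its medium, and make up the IL-10 in the same complete medium, prewarmed, so that the chase does not introduce a nutrient shift of its own.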